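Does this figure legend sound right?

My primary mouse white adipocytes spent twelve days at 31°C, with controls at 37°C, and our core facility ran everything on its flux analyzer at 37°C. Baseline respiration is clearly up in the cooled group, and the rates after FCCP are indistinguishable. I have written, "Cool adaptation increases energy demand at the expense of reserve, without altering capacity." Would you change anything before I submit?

Yes, because matching peaks at 37°C cannot support that claim. Cells like yours show their basal increase at either temperature, but their higher maximum may be visible only at 31°C.

Write instead, "Basal respiration increased. Maximal respiration was similar when assayed at 37°C, a condition that can mask an increase, so effects on capacity and reserve remain unresolved."

To settle it, ask the facility to run adapted and control cells together at each temperature, and test whether the gap between their background-corrected FCCP maxima opens up at 31°C.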